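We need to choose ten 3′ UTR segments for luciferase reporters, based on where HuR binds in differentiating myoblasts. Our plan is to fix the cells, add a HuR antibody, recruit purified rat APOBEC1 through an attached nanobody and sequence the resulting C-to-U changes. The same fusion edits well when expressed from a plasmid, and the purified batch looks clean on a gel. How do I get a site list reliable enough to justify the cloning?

Most people would first run the editing step in PBS or another physiological buffer, reasoning that the enzyme works in cells. That could leave you cloning noise. Activity in cells does not establish salt tolerance after purification. Expect Sanger-visible editing to be gone by 75 mM NaCl, and also at 25 °C, even overnight.

Start by checking your batch, since this behavior rests on limited evidence and reports from other laboratories disagree.

1. Combine 1.2 µM fusion and 0.1 µM of a roughly 300-nucleotide RNA in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor.
2. Set final NaCl to 20, 50, 75 and 150 mM, and include an enzyme-free tube. Count each ingredient's salt as its concentration multiplied by its fraction of the reaction volume. A 300 mM protein stock filling a quarter of the tube already gives 75 mM.
3. After 16 hours at 37 °C, amplify the cDNA and read sense-strand T/(C+T), particularly at unpaired cytosines preceded by A or U. A minor T peak near one quarter is a good result. Sanger cannot reliably resolve less than about 5–10%.

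Then use salt and cold to control when the cells get edited.

4. After the HuR antibody, bind the fusion and wash in PBS on ice. This suppresses editing while free enzyme is still present. Titrate around 1 µg/mL, because specificity falls on either side of the best dose.
5. Rinse twice in the cold 20 mM NaCl buffer, and leave the cells in it overnight at 37 °C to turn editing on.
6. Sequence three replicates, retain their shared clusters and discard any also seen in buffer-only controls.
7. Verify that HuR's U-rich motifs are enriched compared with a sample lacking primary antibody.

Background will still be substantial, so choose your ten segments from the strongest clusters that survive these filters.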